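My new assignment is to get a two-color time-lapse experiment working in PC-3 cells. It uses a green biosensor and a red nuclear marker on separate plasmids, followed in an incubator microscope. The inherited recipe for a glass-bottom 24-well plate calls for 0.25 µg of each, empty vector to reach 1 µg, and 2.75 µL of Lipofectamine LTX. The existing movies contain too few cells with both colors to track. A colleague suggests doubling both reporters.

Doubling the reporters in place of the filler would leave a microgram of foreign DNA in each well, and that total is what worries me. PC-3 takes up DNA easily but answers with innate defenses that probably curb expression. The optimum could be nearer a tenth of this load.

The empty vector goes first, since I have no reason to think DNA sensors would ignore it. I'll mix the reporters equally and use combined amounts of 1, 0.5, 0.25, 0.1 and 0.05 µg on 50,000 cells, three wells apiece. All get the full 2.75 µL of lipid, however odd the ratio looks. The old recipe and lipid alone will run alongside.

From the 24- and 48-hour frames, I'll count living double-positive cells and check that both channels are bright enough to follow. I want the smallest total that keeps that count at its plateau.

I'm extrapolating from single-plasmid transfection, and harm from filler is untested. Comparing the old recipe with my 0.5 µg wells will check the filler directly. I'll also save medium for an interferon lambda ELISA.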